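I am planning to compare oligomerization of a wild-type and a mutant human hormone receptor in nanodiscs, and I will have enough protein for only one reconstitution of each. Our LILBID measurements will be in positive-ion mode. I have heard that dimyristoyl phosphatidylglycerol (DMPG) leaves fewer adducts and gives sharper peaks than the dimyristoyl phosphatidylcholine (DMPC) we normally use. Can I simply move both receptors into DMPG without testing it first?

No, run a comparison on empty discs first. What you heard is true in negative-ion mode. There, by peak width, DMPG leaves roughly half as many lipids on the scaffold as DMPC, and it also sharpens proteorhodopsin peaks. The headgroup alone is not enough, as the dioleoyl versions leave equal numbers. One conceivable explanation is that negative scaffold ions shed anionic lipids unless longer chains anchor them, in which case your positive ions could behave differently.

Make replicate empty DMPG and DMPC discs with the same scaffold, and check them by size exclusion. In positive-ion mode, find a laser energy that releases scaffold monomers with resolved adducts, and use it throughout. Measure bare scaffold too. For each lipid, subtract the bare peak's full width at half maximum from the lipid-bearing peak's, on a mass scale, and divide by the lipid mass.

If DMPG is reproducibly narrower, use it and reserve some receptor to confirm activity and oligomeric state, since a lipid can shift the very assembly you are comparing. Otherwise, stay with DMPC.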